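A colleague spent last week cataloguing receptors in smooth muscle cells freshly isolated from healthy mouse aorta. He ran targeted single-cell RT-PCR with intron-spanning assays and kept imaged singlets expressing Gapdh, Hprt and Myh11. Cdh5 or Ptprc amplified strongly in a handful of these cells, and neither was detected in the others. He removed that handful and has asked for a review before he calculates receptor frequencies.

His filter is appropriate, and he can go ahead.

Excluding a cell for any detectable foreign marker causes trouble when traces of that marker run through the target population. Endothelial cells from this same vessel, for instance, can all carry faint Myh11, and must then be judged by how their level compares with true smooth muscle. The deciding fact in his data is that Cdh5 and Ptprc were undetected in all but a handful of candidates. There is no general background for a quantitative cutoff to accommodate. Strong signals confined to a few cells are what endothelial or leukocyte contamination would produce, including doublets missed on imaging.

He should leave those cells out and note how many each marker removed. As a routine identity check, he can confirm that most retained cells express Lgr6 and Mrgprf, as expected of healthy aortic smooth muscle. For each receptor, he should then divide the number of retained cells with a detectable signal by the total number retained, and report both counts with the percentage.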